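When two things feed one score, a difference in either can be mistaken for a difference in the other.

Land cover scores merged from several maps depend on both vegetation and agreement among the maps. Where the maps conflict, the score is spread thinly across classes, so a species living there can seem to shun almost every habitat.

Brain images are smoothed by averaging neighbouring points. Smoothing that stops at anatomical borders averages fewer points than ordinary smoothing of equal width. If the accuracy measure punishes averaging, this method can win by doing less, while anatomy takes the credit.

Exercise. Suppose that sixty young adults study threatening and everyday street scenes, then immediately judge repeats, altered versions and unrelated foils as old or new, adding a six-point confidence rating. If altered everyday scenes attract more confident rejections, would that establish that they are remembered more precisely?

Solution. It would not. Rejections also have a second input, which the result would conceal. Like map conflict or lighter averaging, failure to recall the original shifts the score by itself. Everyday scenes could thus be declared precise for being forgettable.

A confident "new" can mean either "I remember it differently" or "I never saw this". No counterpart of a map's certainty score is available in those ratings, so change the test. Offer "similar" alongside "old" and "new", and compare P(similar | altered) − P(similar | foil) within participants, using foils from each category. Tabulate "new" answers separately, because an index built on them can rank the categories in reverse.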